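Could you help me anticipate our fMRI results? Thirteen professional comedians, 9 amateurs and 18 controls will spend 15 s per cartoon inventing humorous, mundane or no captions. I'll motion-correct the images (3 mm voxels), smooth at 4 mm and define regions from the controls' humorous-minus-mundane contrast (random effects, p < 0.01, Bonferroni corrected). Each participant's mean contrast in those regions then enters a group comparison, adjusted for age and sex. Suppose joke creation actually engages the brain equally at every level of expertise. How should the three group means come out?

Let's ask what each step does besides its job. Motion correction and smoothing treat everyone alike. Comedians might move more while inventing jokes, but that would need to be both group-specific and condition-specific, and we have little reason to expect much of it.

Defining the regions does treat the groups differently. Each voxel's measured contrast is true effect plus noise, and we keep the voxels where the controls' total is most convincing. We therefore select their favourable noise, then count it again when extracting their means. The comedians' noise played no part in selection, so it averages to zero.

Could that be negligible? With 18 controls, a voxelwise Bonferroni threshold needs a t of roughly 7 or more, an observed effect around 1.7 standard deviations. Unless true effects comfortably exceed that, survivors will be substantially inflated. Smoothing makes neighbours share their luck, so regional averaging won't remove it, and neither will adjusting for age and sex.

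Provided any regions survive, we should see controls highest, with amateurs and professionals lower and about equal, near the true value. That could easily be misread as expertise reducing neural effort. We should define regions independently, or extract each control's value from regions defined without that person, and then all three expected means will match.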